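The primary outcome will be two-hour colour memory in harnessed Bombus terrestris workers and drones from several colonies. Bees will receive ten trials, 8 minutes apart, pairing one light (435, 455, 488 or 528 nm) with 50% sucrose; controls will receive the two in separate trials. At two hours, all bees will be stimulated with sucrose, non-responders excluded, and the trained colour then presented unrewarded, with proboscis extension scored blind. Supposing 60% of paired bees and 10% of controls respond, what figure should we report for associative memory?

Let's start with what we actually score, which is a proboscis extending when a light comes on. A learned association can cause that, but so can a spontaneous response to light or arousal from the sucrose we have just given. If there were no associative memory, both groups would have had the same lights, sugar and final sucrose check, so we would expect about 10% in each. For arousal to explain 60%, it would have to act far more strongly in paired bees, and the only thing distinguishing them is the pairing itself.

Could the controls be artificially low? Separate presentations can teach a bee that light predicts no sugar. But inhibition would have to suppress a large spontaneous response to explain much of this gap, and harnessed bees seldom extend to light without training, so we would expect a few points at most.

Then we have the exclusions. We apply the same sucrose check to both groups before seeing their colour responses, and it removes bees unable to give the readout. Losses would have to be large and unequal to produce this difference, so we simply report them by group.

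We should report 60 minus 10, a 50 percentage point associative effect at two hours among sucrose-responsive bees, with both raw rates and a confidence interval accounting for colony, sex and wavelength. That measures memory for the trained light, while showing that bees distinguish its hue from others would take a separate discrimination test.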